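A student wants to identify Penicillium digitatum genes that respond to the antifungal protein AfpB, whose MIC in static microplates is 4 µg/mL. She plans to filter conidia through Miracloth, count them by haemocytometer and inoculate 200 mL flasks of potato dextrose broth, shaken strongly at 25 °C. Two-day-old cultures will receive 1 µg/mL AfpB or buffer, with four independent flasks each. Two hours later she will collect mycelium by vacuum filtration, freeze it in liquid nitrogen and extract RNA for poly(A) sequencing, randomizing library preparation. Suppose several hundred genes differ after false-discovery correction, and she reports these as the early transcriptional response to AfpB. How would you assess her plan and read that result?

The sequencing measures relative polyadenylated RNA abundance averaged over the harvested mycelium, so what matters is whether anything besides AfpB could separate the two sets of flasks. Adding liquid, shaking and vacuum filtration can all alter transcription, as can nutrient depletion after two days. The buffer flasks share all of these, however. If AfpB did nothing, she should find few or no genes after correction, rather than several hundred.

The dose deserves some thought. An MIC from static microplates need not transfer to a shaken flask of established mycelium, where much more biomass can bind the protein and pellet interiors may be shielded. A quarter of the MIC might therefore have done very little. That is mainly a risk of missing a response, and the supposed result answers it. Uneven exposure would tend to dilute changes, and her claim does not depend on the dose being inhibitory.

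Conversely, killing or slowed growth could produce differences that mostly reflect culture condition. A low dose for two hours on two-day-old mycelium makes wholesale death or a large developmental gap unlikely. Any stress transcription that the protein provokes is legitimately part of the response. P. digitatum also carries its own afpB gene, but any native production starts out the same in both groups, so the comparison still measures the effect of added protein.

I would have her go ahead as planned, and I am fairly confident in her reading. The genes can reasonably be reported as the early transcriptional response to 1 µg/mL AfpB in shaken mycelium at two hours. The remaining risk is overinterpretation, since the list would not establish which genes are direct targets, unique to AfpB or responsible for killing, but she is claiming none of those things.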